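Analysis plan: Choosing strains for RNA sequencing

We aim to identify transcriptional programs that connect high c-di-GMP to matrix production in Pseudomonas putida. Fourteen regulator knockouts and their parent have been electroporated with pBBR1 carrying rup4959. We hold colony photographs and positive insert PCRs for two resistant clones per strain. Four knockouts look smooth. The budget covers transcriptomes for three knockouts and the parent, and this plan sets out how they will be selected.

Selection will use rebuilt strains. One laboratory found that electroporation, unlike conjugation, rearranged these plasmids, at an unreported frequency. A damaged copy can pass PCR, so our transcriptomes could merely reflect lost cyclase activity.

We will deliver the plasmid by triparental mating with an E. coli donor and pRK600 helper, then record morphology proportions among at least 50 streaked exconjugants per strain after 48 hours at 30°C. A knockout qualifies only if its recovered plasmid matches the original sequence, smoothness persists in another 50 exconjugants after curing and remating, and complementation restores wrinkling.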